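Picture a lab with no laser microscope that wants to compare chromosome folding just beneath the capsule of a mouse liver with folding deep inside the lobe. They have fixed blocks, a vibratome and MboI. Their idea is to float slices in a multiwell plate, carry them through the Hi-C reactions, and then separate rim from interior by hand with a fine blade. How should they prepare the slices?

Cut them at 8–10 µm, about one nucleus thick. You will be tempted by a sturdy 100 µm slice, but MboI digests thick sections poorly, even with both faces exposed. Micrococcal nuclease can work where MboI fails, so its success proves nothing about thickness. Let fixation supply the strength. After 4 h in 1% paraformaldehyde at 17°C, thin liver sections withstand even an hour in 1.2% SDS at 65°C. The cutoff rests on limited evidence from liver, so if your conditions differ, digest several thicknesses with your restriction enzyme and compare them on a gel.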